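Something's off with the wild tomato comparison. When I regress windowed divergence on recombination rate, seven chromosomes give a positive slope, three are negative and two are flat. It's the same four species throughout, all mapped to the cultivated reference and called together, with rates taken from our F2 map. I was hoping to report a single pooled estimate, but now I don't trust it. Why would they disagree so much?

My best bet is that the slopes are much noisier than they look. Tomato chromosomes have huge pericentromeres with almost no recombination, so each regression largely compares one linked block with two arms. Treating windows as independent understates the error, and a weak positive effect could easily give your mix of signs.

Next comes mapping bias. Wild reads map poorly to repetitive pericentromeres, where lost reads lower divergence and collapsed repeats raise it. Mask repeats and abnormal depth, and divide by callable sites, including invariant ones. Also plot genetic against physical position, removing misplaced markers and treating flat stretches within arms cautiously, since inversions between your F2 parents suppress crossovers. Finally, introgression or ancestral sorting can give a whole pericentromere an unusual history, which local trees should reveal.

The quickest check is to plot divergence, recombination and callable fraction along each chromosome, then refit using only the arms. If the slopes converge, the pericentromeres are responsible, and divergence tracking callability suggests a technical cause.

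You can still report a pooled estimate. Use 1 Mb windows in a mixed model with chromosome intercepts and slopes, gene density and spatially correlated errors, and show all twelve slopes alongside it. If that fit is unstable, report arms and pericentromeres separately, with intervals from a jackknife over chromosomes.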